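Opening up a sample can remove its most delicate parts and leave no sign that they existed. Today's reading offered YAP1, a gene regulator held loosely on chromatin. It slips away during lysis and washing, so blots call it mostly soluble. Firmly bound histones look normal throughout, and real differences between conditions can disappear.

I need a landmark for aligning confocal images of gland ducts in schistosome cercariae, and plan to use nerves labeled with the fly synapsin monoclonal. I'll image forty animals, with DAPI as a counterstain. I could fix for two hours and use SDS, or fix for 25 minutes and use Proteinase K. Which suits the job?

My landmark has to come through the treatment that lets antibodies in, and hardier features can't tell me whether it has. Synapsin could be my YAP1, with crisp nuclei reassuring me as histones would. I'd have handsome specimens and little to align them by.

Proteinase K is known to impair this stain, and often abolishes neural tubulin labeling while sparing flame cells. The epitope is probably digested, whereas YAP1 merely washes away, so I can't count on crosslinking alone. I'll take the first option: 2 hours in 4% formaldehyde, then 20 minutes in 1% SDS in PBS, with no protease even if the nerves look faint.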